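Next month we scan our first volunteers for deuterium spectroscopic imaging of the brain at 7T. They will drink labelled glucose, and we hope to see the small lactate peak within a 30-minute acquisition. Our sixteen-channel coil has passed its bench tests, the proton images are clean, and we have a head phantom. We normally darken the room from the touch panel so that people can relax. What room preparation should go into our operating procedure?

The main addition is to cut power to the magnet room lighting at its circuit breaker, unless you can show that the panel is just as quiet. Your panel may leave the lighting electronics live, and they can add noise around 46 MHz without affecting proton images.

**Arrange access first.** Ask facilities to trace and label the breaker, which may be in your technical room. Get their confirmation that operators can switch it while retaining the intercom, oxygen monitoring, ventilation and emergency lighting.

**Then test the room.** Put the head phantom in the coil, close the RF door and acquire deuterium noise with no transmission, using one gain and bandwidth throughout. Alternate several times between lights on, panel off and breaker off, so that drift cannot mislead you. Do not omit breaker-off, because interference shared by the other two states is invisible when you compare them with each other.

Review the standard deviation and spectrum for all sixteen channels, plus their covariance. Calculate R = (noise standard deviation in the tested state) / (noise standard deviation with the breaker off). You keep 1/R of your signal-to-noise ratio and need R² times as long to recover it. Even an R of 1.1 would turn 30 minutes into about 36.

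**Unless the panel matches breaker-off, follow this routine.**

1. Make the volunteer comfortable, explain that it will be dark and close the RF door.
2. Turn off the labelled breaker, even when the lamps are already out.
3. Make sure you can still monitor the volunteer.
4. Compare a quick noise scan with a comparably loaded breaker-off reference. If it is noisier, check other powered equipment and the door seal.
5. Keep the breaker off for the whole acquisition, then restore it before bringing the volunteer out.

Run noise prescans and phantom calibrations under identical room conditions, as phantom-derived weights rely on similar covariance.

This advice stems from one 7T facility, so I cannot promise a particular gain. If you find no repeatable difference, keep using the panel, and test again after any lighting work.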